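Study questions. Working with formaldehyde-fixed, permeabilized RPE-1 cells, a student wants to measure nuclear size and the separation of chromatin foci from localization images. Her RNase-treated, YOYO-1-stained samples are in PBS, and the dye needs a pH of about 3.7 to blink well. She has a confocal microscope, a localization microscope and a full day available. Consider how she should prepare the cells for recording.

What is the usual preparation, and what goes wrong? Swapping PBS for acid is customary, but it shrinks fixed nuclei by roughly 40% in volume within minutes, even without salt.

What should she do instead? She should seal the cells in just-mixed PBS with 0.5 mg/ml glucose oxidase, 40 µg/ml catalase and 10% glucose, then wait three to five hours for pH 3.7. The slow descent preserves shape better and improves localization.

How can she confirm this? She should compare the same nuclei by confocal before and after, since evidence across cell types is thin.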